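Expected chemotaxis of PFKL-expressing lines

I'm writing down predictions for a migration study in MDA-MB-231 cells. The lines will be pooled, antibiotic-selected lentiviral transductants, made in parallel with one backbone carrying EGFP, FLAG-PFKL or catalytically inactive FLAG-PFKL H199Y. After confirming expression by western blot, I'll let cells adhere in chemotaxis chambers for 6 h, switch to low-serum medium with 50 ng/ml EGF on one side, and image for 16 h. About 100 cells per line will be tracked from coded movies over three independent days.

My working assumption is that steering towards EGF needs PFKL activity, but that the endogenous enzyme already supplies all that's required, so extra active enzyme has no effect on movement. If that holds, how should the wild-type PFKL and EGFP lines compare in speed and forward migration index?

Lentiviral expression adds FLAG-PFKL on top of the cells' own enzyme, while the EGFP line retains its normal supply and goes through the same transduction and selection. Pooling averages out integration-site effects, so the comparison is essentially between normal and extra PFKL. Speed measures path length per unit time, and forward migration index measures displacement towards EGF divided by path length.

If endogenous PFKL already provides all the activity needed, adding more changes neither quantity. The wild-type PFKL and EGFP lines should therefore move at about the same speed and show similar, positive forward migration indices, differing only by ordinary sampling and day-to-day variation.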